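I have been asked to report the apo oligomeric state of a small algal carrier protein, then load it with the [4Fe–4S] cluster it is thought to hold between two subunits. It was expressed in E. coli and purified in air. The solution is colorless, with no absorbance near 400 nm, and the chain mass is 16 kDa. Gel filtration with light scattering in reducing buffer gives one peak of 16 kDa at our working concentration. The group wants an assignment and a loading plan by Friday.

Can I take this size at face value? The time to doubt it is when a protein with a shared cysteine site comes out of purification colorless but already paired. Zinc or another stray metal can join the subunits without giving any color, and reductant will not release it. Such a dimer needs strong chelation, a ligand mutant and cluster add-back before anyone calls it apo.

My sample measures 16 kDa, and so does one chain. Nothing is joining the subunits, so there is no bridge to remove. The measurement was also made at the concentration we will use. I will report a cluster-free monomer under these conditions and go straight to ordinary loading.

1. I will move the protein into degassed buffer in the anaerobic chamber, measure its concentration and reserve an unloaded portion.

2. I will add 5 mM DTT to the rest, followed by ferric chloride and sodium sulfide at up to a twelvefold excess, and leave it overnight.

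3. After desalting, I will run both portions anaerobically on one calibrated column at equal concentrations, following protein and cluster absorbance. If the cluster links two chains, a colored dimer should appear. Some colorless monomer will probably remain, since loading is often incomplete.

4. I will assay iron and acid-labile sulfide in the desalted material straight away, because these clusters can decay within hours even without oxygen.

5. Provided only the dimer carries cluster, I will calculate clusters per dimer as bulk iron per two subunits divided by 4f, where f is the fraction of protein that is dimeric.

Friday's report can give the monomer assignment from the data already in hand, noting that it describes the isolated protein and that partners could alter its state in the alga.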